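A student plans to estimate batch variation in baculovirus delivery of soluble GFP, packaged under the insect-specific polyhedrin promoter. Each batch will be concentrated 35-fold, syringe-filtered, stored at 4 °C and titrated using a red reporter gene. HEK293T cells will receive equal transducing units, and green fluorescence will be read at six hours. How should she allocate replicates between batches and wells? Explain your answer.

Model answer: New GFP synthesis in the recipient cells is an unlikely confounder, since the promoter is insect-specific. The design does, however, send an untethered component through a separation in every replicate. Processing tends to remove the least secure material first, and repetition cannot average away that bias. Similarly, rice leaves made transparent for microscopy can lose fluorescent signal, possibly through inadequate fixation, so well-cleared specimens yield too few positive cells.

Here the syringe filter threatens the GFP while the titre offers false reassurance. Delivery would read low, and any variation in filter damage would be mistaken for variation in packaging.

Filtering concentrated baculovirus can greatly weaken protein delivery while scarcely affecting titre, probably by rupturing the loose envelope. She should therefore filter only the dilute supernatant, through 0.45 µm PVDF, then pellet and resuspend aseptically and culture a sample for contamination. Most replication should go into independent batches, with two or three wells each. Before starting, she should split one stock to test any further handling, comparing cellular GFP at equal, non-saturating transducing units.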